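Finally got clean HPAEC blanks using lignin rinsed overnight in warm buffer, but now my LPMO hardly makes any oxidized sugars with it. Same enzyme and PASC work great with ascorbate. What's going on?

Most likely you washed out much of the reducing power along with the background peaks. Small soluble phenolics do a lot of the work in lignin-driven reactions, reducing the copper and generating the H2O2 the LPMO needs, and the washed solid doesn't seem to replenish them readily. A warm night in aerated buffer can also oxidize the lignin itself, especially above neutral pH. A less likely cause is that the washed solid binds more of your enzyme.

I'd run these side by side with your usual PASC and LPMO, including fresh unwashed lignin, washed lignin and ascorbate references, plus matching no-enzyme blanks:

- Add the rinse liquid back to the washed lignin in its original proportion, making a fresh extract if necessary. Even partial recovery points to lost solubles.
- Give washed lignin about 10 to 20 µM H2O2 every 15 to 30 minutes for a few hours. Recovery means it still reduces the enzyme but makes too little peroxide. Avoid one large dose, which can inactivate the LPMO.
- Combine washed lignin with 1 mM ascorbate. A yield well below ascorbate alone suggests binding, inhibition or peroxide scavenging. In that case, use less lignin and let the enzyme bind PASC for 30 minutes first.

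If peroxide rescues it, keep your clean lignin and feed the reactions. If you need lignin to drive everything itself, keep it dry until you combine it with PASC and enzyme in one session. A day's warm soak with PASC before adding enzyme can lower yield even with nothing removed. That may not hold for every system, so check any soak against a freshly mixed reaction.

If fresh lignin's blank is too dirty, try two or three ten-minute rinses in cold water or pH 5 buffer just before use. Even these may cost activity, so check the blank and activity after each, and stop once the oxidized product region is clean enough. Two to four times more washed lignin is also worth trying, provided the ascorbate test showed no inhibition.

Should activity and background always disappear together, use unwashed lignin and clean up after the reaction. Passing the supernatant through PVPP or C18 removes many phenolics, though not contaminating sugars. Check recovery with your ascorbate digest, since longer oligosaccharides can be lost too.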